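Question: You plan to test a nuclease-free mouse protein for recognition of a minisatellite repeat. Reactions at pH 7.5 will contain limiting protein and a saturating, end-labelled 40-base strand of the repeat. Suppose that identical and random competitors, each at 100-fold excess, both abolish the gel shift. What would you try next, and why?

Model answer: Probe degradation is a natural worry when bands vanish, but the preparation contains no nuclease. More relevant is that unequal populations share one scarce partner, which lets the larger dominate despite weaker binding. On a test strip using one antibody for both detection and capture, surplus detector can similarly weaken the line, probably by taking the sites that capture requires.

Here random DNA takes protein from the probe. Even with tenfold weaker affinity, it removes roughly 91% of the shift, falsely suggesting indifference to sequence.

The protein may therefore still be highly selective, and its best target may be the complementary strand. I would measure binding directly, by surface plasmon resonance, to both separate strands, the duplex, and scrambles of equal length and composition. I would compare apparent dissociation constants, reporting the preference as undetermined until then.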